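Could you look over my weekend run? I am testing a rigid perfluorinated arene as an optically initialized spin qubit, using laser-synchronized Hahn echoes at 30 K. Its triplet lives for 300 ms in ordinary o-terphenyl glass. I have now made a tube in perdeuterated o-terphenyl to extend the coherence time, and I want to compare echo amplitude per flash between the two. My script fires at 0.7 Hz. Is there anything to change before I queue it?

Slow the laser and measure the lifetime in the new tube first. Deuterating the host can prolong the triplet itself, although your arene carries no hydrogen. Its total decay rate is only 3.3 s⁻¹, so a host contribution near 1 s⁻¹ would be a large share.

Budget for 1.3 to 1.4 times the old lifetime, or about 420 ms at the upper end. The fraction surviving between flashes is exp[−1/(fτ)]. At 0.7 Hz, that would rise from under 1% to over 3%, so your two tubes would start each shot in different conditions.

Run a delay scan out to at least 2.1 s at 0.25 Hz. Separate the initial loss of polarization from the slow, thermalized decay, and take the latter as τ if spin–lattice relaxation is much faster. Then set f no higher than 1/(4.6τ) for about 1% survival, which means roughly 0.5 Hz for 420 ms. Check that halving f alters neither amplitude per flash nor τ.

Support for the multiplier is slim, and your host may behave differently, so queue the weekend run on your own measured value.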